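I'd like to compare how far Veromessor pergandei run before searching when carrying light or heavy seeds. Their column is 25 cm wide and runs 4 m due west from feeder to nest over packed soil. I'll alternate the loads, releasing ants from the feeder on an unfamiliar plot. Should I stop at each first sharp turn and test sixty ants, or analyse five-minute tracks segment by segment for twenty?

Ground warming through the morning shouldn't bias the comparison, because you alternate loads. The thing to establish before using a turn as an endpoint is whether the learned journey also calls for one. If it does, an animal may change course while still on its way. Foragers of this species taken from L-shaped columns can swing onto the second leg's bearing, well short of the bend and without trail or familiar views, probably prompted by path integration. For them, post-turn headings must be tested before anything is labelled search.

Your column holds one bearing from feeder to nest, so there is no second leg to mistake for searching. On straight routes the conventional criterion remains reasonable, and the extra ants will sharpen your comparison. Test sixty, thirty per load, use the same definition of a sharp turn throughout, and measure from release to the first one.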